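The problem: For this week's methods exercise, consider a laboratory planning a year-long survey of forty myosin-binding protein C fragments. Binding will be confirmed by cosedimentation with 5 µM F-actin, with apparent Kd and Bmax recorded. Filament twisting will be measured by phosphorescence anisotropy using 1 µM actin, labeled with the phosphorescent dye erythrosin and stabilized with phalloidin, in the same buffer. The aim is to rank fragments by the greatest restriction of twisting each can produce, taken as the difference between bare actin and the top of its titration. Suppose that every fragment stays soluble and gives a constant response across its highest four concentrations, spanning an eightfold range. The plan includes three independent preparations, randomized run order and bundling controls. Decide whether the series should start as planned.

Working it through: Your ranking depends on whether the top of each titration means the same thing for every fragment. The fragments will differ in affinity, so a weak binder could look like a poor restrictor simply because it covers less actin. The two assays also use different actin concentrations, so equal total fragment concentrations need not give equal occupancy. But you are not borrowing occupancy from cosedimentation. Each response is constant over an eightfold range in the anisotropy assay itself, where a partly saturated filament should still show a rising response. That objection falls away.

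The dye and phalloidin could change affinity relative to plain actin, but again the plateau is reached on the labeled, stabilized filaments. They may also affect flexibility, yet every fragment is compared against that same preparation, which defines the scope of the survey.

Fragments may saturate at different numbers per actin subunit, and longer ones may span more subunits. That would complicate a ranking of effect per bound molecule. You want the greatest restriction each can produce, however, and its packing on the filament is part of that ability.

Could a plateau be false? Precipitation could cap the available concentration, but all fragments stay soluble. Cross-linking could raise anisotropy by immobilizing whole filaments, a real possibility given that some fragments of this protein are known to bundle actin, but bundling controls are already included. Independent preparations and randomized order keep batch differences and a year's drift from lining up with fragment identity.

Finally, a bound fragment might alter the dye's immediate surroundings. Anisotropy is a ratio, so a simple brightness change cancels. The method also ordinarily records a time-resolved decay, in which changes in lifetime or fast probe wobble can be distinguished from microsecond filament motion. Nothing stated suggests a problem requiring another experiment.

I am reasonably confident that the design measures the quantity you want to rank, chiefly because saturation is demonstrated for every fragment under the conditions of the measurement. The series should start as planned.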